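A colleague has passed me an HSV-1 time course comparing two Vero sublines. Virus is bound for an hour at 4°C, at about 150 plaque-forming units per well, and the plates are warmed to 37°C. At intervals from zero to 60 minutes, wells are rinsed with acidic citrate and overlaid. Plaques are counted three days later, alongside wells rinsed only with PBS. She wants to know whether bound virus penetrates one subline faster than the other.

The standard choice is to bind cold, release at 37°C, and plot the share of virus that has become acid resistant against time. Is there any reason for me to depart from it?

There would be if I were pooling cells for RNA or protein and treating each harvest as one stage of gene expression. Cells that admit virus together can begin expressing it hours apart, apparently owing in large part to events in the nucleus. That is when 39°C and a multiplicity near 20 are useful.

Here, though, the citrate rinse stops the clock. A virion is either protected by then or inactivated, and it counts as one plaque three days later whether its genes came on early or an hour late. Nuclear delays never enter the timing I measure. A high dose would also make plaques uncountable.

I'll run it as written. For each subline, I'll divide the citrate counts by its PBS counts, estimate the time to half-maximal penetration, and compare those times across independent repeats, warming both sets of plates identically.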